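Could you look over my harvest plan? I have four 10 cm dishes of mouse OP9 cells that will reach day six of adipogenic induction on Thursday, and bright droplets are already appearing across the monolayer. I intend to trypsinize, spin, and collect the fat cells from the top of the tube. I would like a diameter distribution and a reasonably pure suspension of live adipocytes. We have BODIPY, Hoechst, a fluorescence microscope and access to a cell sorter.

Keep the pellet, because that is where you should expect your adipocytes. Day-six OP9 cells can fail to form a floating layer even after long standing. Their pellet contains every stage, about 7–40 µm across, including many cells above 35 µm. Human marrow stromal, C3H10T1/2 and mouse ear mesenchymal cultures can yield floating adipocytes, and nobody knows why cultures differ.

Bright droplets do not guarantee buoyancy. Density is roughly 0.91f + 1.06(1 − f) g/mL, where f is the sum of cubed droplet diameters divided by the cubed cell diameter. Floating in buffer takes f above about 0.4, although this is untested as the explanation for OP9.

On Thursday, work in this order.

1. Mix the harvest and reserve an unspun aliquot.
2. Spin the remainder gently. Use Hoechst and BODIPY to look for nucleated, lipid-rich cells in the pellet, supernatant and surface.
3. Compare pellet counts and diameters with the aliquot, especially above 30 µm. The evidence for pelleting is qualitative, so this is your recovery check. If large cells are missing, search the upper fractions and look for free lipid, which suggests rupture.
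4. Score maturity by diameter and droplet morphology together, since roughly 20–60% of small cells also take up lipid stain.
5. Harvest and wash a floating layer if one appears. Otherwise, separate gently by size. Expect a conventional sorter to lose about half the large cells at 10 psi and nearly all cells above 30 µm at 20 psi. Deterministic lateral displacement, which deflects large cells through micropillars, loses under a tenth.
6. Calibrate the array with your cells. For OP9, 42 µm gaps and a one-fifteenth row shift give a cutoff near 19 µm. Stir and filter the input, then spin gently to undo the roughly fortyfold dilution.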